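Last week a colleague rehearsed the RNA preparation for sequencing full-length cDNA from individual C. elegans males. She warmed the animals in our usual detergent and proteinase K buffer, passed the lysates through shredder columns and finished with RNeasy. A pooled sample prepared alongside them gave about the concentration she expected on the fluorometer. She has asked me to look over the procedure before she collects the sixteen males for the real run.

The warm digestion should be removed. It can leave RNA substantially degraded, probably because nucleases keep working while the worm slowly dissolves. Fragments still bind the column and register on the fluorometer, so her reading cannot show that the RNA is intact. Replacing the shredder with a mill would not help if the incubation stayed.

I recommend milling whole, undigested males, which should yield about as much RNA with little damage. She can start by placing each in 350 µL of RLT with 1% beta-mercaptoethanol and a 5 mm steel bead. The tubes go directly into the TissueLyser at room temperature for 2 minutes at 20–30 Hz in each rack orientation. A 3-minute full-speed spin follows, and the supernatant goes onto RNeasy with an equal volume of 70% ethanol.

Integrity has not been established for single males. She should first confirm an RNA Quality Number of 8 or better on triplicate pools of around 30, then include a control pool in the real run and inspect every library for 3′ bias.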